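Injecting clodronate liposomes into a mouse's abdominal cavity is meant to reveal what the macrophages there do, by killing them. Yet even small doses drain into the blood and destroy most liver macrophages. The general point is that an intervention reports on everything it disables, whichever target we had in mind.

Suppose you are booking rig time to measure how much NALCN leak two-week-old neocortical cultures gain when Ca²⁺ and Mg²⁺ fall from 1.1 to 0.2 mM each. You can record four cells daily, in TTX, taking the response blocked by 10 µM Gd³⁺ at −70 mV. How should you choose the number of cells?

This signal is also defined by removal, so anything else removed biases the mean, regardless of sample size.

| Role | Mouse | Neuron |
|---|---|---|
| Tool | Clodronate | Gd³⁺ |
| Target | Cavity macrophages | Inward NALCN current |
| Also hit | Liver macrophages | Probably a voltage-dependent outward current recruited by low divalents |

Because the currents oppose each other, more cells would only give a more precise underestimate. Unlike the macrophages, however, they can be roughly separated by voltage.

Run a pilot recording the difference current from −100 to −50 mV. Take each cell's value at −100 mV, apparently the least contaminated, and multiply by the driving-force ratio, 0.7. Base your cell number on the spread of those values. Even a tight confidence interval won't make this rough estimate an upper limit: it assumes fixed conductance, and the loss with hyperpolarization seen in cell lines would make it too low.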